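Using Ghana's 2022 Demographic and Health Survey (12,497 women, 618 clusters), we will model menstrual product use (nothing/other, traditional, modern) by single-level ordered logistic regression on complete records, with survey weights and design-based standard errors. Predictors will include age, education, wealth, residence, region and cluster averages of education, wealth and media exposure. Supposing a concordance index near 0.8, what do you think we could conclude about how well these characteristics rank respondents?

It helps to start with what the index responds to. It takes pairs of women in different outcome categories and asks how often the woman in the higher category has the higher predicted score. If your characteristics carried no information, it would sit near 0.5, even if most women used modern products. An unbalanced outcome cannot produce 0.8 by itself.

One concern is that neighbours share unmeasured influences, such as shop supplies or local customs, and you have no cluster random effect. That mainly affects uncertainty, which your design-based standard errors address for the coefficients. Omitting the effect also tends to shrink coefficients relative to cluster-specific ones, but roughly proportional shrinkage leaves the ranking unchanged. To matter, it would have to reorder many pairs, which is unlikely with region and cluster averages already included. Fitted cluster effects might raise the apparent concordance, but they would do so by using neighbours' outcomes, which goes beyond the characteristics you are assessing.

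Overfitting could also give a signal, since you are scoring the women used to fit the model. With about 12,500 women, 618 clusters and probably a few dozen coefficients, I would roughly expect optimism of 0.01 or less to perhaps 0.02, against a margin of 0.3 above chance. Your cluster averages summarize predictors, so they do not leak the outcome.

I think you could conclude that these characteristics rank respondents well: in about four of five pairs with different product use, the model orders the women correctly. The single-level model is adequate for that claim. State whether the index is weighted, and give an interval that respects the clustering. The result describes overall discrimination among women with complete records, and does not by itself establish calibrated probabilities, equally good separation of every category, or causation.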